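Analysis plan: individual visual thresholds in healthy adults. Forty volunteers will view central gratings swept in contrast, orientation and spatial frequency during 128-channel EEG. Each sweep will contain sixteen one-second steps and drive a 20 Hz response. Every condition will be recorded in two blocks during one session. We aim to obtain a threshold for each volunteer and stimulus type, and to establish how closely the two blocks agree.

Our primary analysis will use a small occipital reference. Although a whole-head average preserves more amplitude, it also preserves background common to posterior electrodes and can introduce remote muscle artifacts. For a response focused at Oz, cancelling that background can outweigh the accompanying signal loss.

1. We will interpolate bad channels first, since a single fault would heavily affect a five-electrode reference. Average-referenced maps will be inspected for a compact maximum near Oz. Broad or lateralized responses, or largely independent channel noise, could remove the advantage.

2. The mean of Oz, O1, O2, POz and Iz will be subtracted throughout. Oz then equals 0.8 × (Oz − mean of the other four), an approximate Laplacian. The factor 0.8 has no effect on z.

3. Trials will be averaged as waveforms within each step and block, then Fourier transformed.

4. We will calculate z = (A − M)/S, where A is the 20 Hz amplitude, and M and S are the mean and standard deviation of amplitudes at 13–18 and 22–27 Hz.

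5. One electrode per volunteer and condition will be selected by highest mean z over the eight most visible steps. The reference channels sum to zero and will not be pooled.

6. With steps ordered from most to least visible, threshold will be the last nonsignificant step preceded by at least three values above 2.33 among the previous four. Sweeps without such a step will count as failures.

7. We will rerun everything with the whole-head average and compare z-scores, failures and between-block ICC(3,1) by stimulus type, resampling volunteers to obtain bootstrap intervals on the differences.

Evidence for the benefit is limited. We anticipate better reliability for contrast and orientation, and assume none for spatial frequency. Conclusions will apply within a session only. EEG thresholds can agree poorly with behavioral ones, so any perceptual interpretation will require separate validation.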